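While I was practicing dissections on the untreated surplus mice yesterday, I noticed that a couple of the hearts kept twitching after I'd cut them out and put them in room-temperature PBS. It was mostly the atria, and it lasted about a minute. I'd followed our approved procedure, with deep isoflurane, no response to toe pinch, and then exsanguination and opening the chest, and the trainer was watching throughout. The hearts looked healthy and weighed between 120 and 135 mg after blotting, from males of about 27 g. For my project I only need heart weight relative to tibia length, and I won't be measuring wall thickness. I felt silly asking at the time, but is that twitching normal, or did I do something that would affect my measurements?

That twitching is normal, and it won't affect your measurements. The heart has its own pacemaker cells in the right atrium, so it can keep beating for minutes without nerves or a blood supply, and the thin atria are often the last part to stop. It doesn't mean the mice were conscious or felt anything after the procedure you describe.

Your weights work out to about 4.4 to 5.0 mg per gram of body weight, which is right for healthy males. Whether a heart stops contracted or relaxed matters for wall thickness, but you don't need to arrest it for weighing. A few beats in PBS even help clear the blood.

Carry on as you are, trimming, emptying the chambers and blotting the same way each time, since leftover blood or fluid can easily add several milligrams.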